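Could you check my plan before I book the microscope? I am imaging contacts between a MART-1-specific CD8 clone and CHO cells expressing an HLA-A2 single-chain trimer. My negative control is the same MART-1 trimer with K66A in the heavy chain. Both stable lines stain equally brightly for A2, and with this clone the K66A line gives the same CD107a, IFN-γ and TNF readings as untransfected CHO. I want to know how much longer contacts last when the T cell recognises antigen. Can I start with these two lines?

Yes, use the lines you have. K66A causes trouble when it is borrowed from work on another peptide or TCR and assumed to be silent. It can leave residual recognition and can lower surface expression even with a tethered peptide, which makes V152E the better first choice for an untested construct.

Your mutant, however, already matches wild type at high expression and leaves all three responses at background with the very clone you will image. Nothing needs rebuilding. Record both lines under identical conditions and compare their contact durations.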